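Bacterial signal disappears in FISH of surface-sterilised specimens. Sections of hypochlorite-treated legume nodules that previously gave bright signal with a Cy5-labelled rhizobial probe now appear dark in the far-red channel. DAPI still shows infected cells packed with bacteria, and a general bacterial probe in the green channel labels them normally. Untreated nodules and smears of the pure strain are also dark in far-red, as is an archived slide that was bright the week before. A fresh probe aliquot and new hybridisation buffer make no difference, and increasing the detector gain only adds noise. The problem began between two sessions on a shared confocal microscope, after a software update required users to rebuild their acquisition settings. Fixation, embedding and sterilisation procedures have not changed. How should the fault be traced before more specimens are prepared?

The rebuilt far-red acquisition settings are the likeliest fault, since even the archived slide went dark straight after the update. Hold off preparing specimens and troubleshoot with that slide or a drop of Cy5 probe under a coverslip.

Open an image from before the update and compare its metadata with the current configuration, or reload its settings. Check that the 633 or 640 nm laser is enabled in the correct sequential track, the main dichroic matches that line, and the active detector collects roughly 650 to 720 nm with no conflicting filter. Start with the pinhole at one Airy unit and the previous power and gain.

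If it remains dark, scan with only the red laser and the transmitted-light detector. No transmitted image, when the green channel's laser gives one, points to the laser, shutter or software control of that line, which needs the facility manager or engineer. A normal image points to the emission path, so try another detector. Viewing the archived slide on another microscope with a Cy5 channel will confirm that the label is intact.

Once signal returns, save the configuration and reimage the existing sections, which should be usable if stored cold and dark. If repairs drag on, use another instrument or order the same probe with Cy3, checking nodule autofluorescence with a no-probe control.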